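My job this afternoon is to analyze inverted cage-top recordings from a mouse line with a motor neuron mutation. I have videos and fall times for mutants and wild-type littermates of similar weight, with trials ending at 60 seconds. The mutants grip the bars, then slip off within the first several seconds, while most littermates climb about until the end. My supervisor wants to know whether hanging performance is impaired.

Cage-top times mislead when impaired mice last as long as controls by keeping still and anchoring themselves with hind paws and tail. That would call for scoring their holds and moving to a thin rod. These mutants fall almost immediately, so the grid is already exposing their deficit and a harder task is unnecessary for this question. I will compare fall times as usual, censoring completed trials at 60 seconds, and report the difference with its confidence interval as impaired hanging performance.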